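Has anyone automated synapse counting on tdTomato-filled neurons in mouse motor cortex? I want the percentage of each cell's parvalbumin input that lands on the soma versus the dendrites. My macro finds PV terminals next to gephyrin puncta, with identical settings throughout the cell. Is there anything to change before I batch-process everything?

Accepted answer: Change your postsynaptic marker. Even with identical settings, requiring gephyrin discards perhaps 20–30% of real somatic PV synapses and only around 10% of dendritic ones, deflating your somatic percentage. Restain, and have the macro find synapsin-containing PV terminals apposed to GABA-A α1 on your neuron's membrane. Then test how many independently verified synapses it overlooks in each compartment, preferably against EM, and correct each count separately. Don't just plug in my percentages, since the evidence is sparse and α1 needs validating too.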